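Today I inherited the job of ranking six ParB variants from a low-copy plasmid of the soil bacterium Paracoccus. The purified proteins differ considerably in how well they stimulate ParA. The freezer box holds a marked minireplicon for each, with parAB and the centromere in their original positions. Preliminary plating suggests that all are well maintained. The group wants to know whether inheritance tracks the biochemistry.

I could simply count more colonies, but every construct makes its proteins beside the centromere, and that can keep a poor allele looking healthy. A constitutive promoter would leave the same problem. I need to separate the genes from their site.

I'll make a test replicon that keeps the centromere but has no parAB or killing module, and put each whole operon on a compatible low-copy vector. Wild type and empty vector come first. I'll tune expression for full stabilization by wild type, even if that takes more protein than normal.

Then I'll select only for the supplier, sample early, and convert the test-plasmid-bearing fraction F over n generations into L = 1 − (Fₙ/F₀)^(1/n). I'll plot loss relative to wild type against the fold deficit in stimulation, after checking protein abundance, copy number, binding and self-association.

In mini-F, this separation can stretch slight effects to hundreds of fold, but I can't assume that for Paracoccus. I'll measure both layouts and report the original as natural tolerance and the new one as a sensitized ranking.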